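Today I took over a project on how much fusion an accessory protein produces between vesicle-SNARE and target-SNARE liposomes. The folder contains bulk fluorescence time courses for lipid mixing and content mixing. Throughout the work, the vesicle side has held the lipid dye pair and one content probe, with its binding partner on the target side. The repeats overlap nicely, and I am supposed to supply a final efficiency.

What would convince me that these amplitudes belong to the reaction? They should survive moving the probes to the opposite populations, and nobody here has tried that. Overlapping repeats all share the same labeling, as do any leakage controls. I know that neuronal SNAREs with synaptotagmin-1 C2AB can look very active one way round and much less active the other way. I cannot tell whether our protein does this without measuring it.

So I need four batches, with each SNARE population made once with the lipid dyes and first content probe, and once with the partner probe. I will compare their sizes, lipid concentrations, incorporated protein and spectra before and after detergent, so that I don't mistake a reconstitution difference for asymmetry. Then both pairings go through every condition together, over several independent preparations.

My report will have two columns. If they agree and contents mix, I can calibrate and estimate an efficiency. If they disagree beyond preparation scatter, I will give no efficiency, because neither column nor their mean is necessarily right.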